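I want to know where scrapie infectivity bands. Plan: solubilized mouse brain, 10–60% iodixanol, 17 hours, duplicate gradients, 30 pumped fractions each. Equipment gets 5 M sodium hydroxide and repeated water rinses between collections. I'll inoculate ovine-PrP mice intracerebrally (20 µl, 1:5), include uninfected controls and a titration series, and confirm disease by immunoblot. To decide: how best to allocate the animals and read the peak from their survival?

Prions cling to tubing, so carry-over between collections could create a false peak in an assay this sensitive. However, 5 M sodium hydroxide is well above the usual decontaminating concentration, and the repeated rinses remove the alkali before it can damage the next sample. Slight smearing within a run could lengthen the peak's tail, but even 1% carry-over would sit two logs below its source and would not move the maximum. The cleaning is adequate.

**Allocation.** Testing all 60 fractions in five mice each would take 300 animals, more than I need. I will measure each fraction's density by refractometry and first test the main gradient as 15 pools of adjacent pairs, with five mice each. Retained aliquots will stay frozen. I will then test about six individual fractions across the peak region from the duplicate gradient, matched by density, adding more if there is a second peak. Seven tenfold dilutions of the solubilized starting material and an uninfected gradient control, also at five mice each, bring the total to roughly 145. Groups will be randomized across cages and scored blind to a fixed humane endpoint.

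**Readout.** For each group, I will record the proportion with immunoblot-confirmed disease and the days to endpoint. Unrelated deaths and healthy survivors will be treated as censored observations. The titration series will convert survival time to log relative dose. Groups in which only some mice fall ill are near the detection limit and will be judged mainly by attack rate.

I will plot estimated titre, with confidence intervals, against density. The peak is where all mice succumb soonest, and neighbouring fractions with indistinguishable times count as part of the same band. I will report that density range once the duplicate gradient agrees.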